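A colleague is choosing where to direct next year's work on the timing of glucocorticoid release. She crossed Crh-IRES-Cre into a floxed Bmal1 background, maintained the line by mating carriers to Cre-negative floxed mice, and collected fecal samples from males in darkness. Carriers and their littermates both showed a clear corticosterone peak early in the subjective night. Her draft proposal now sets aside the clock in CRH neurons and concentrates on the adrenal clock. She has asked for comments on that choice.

Repeat the comparison with Crh(Cre/Cre); Bmal1(fl/fl) mice before redirecting the project. Her matings give every carrier a single Cre copy, which can leave BMAL1 protein in paraventricular CRH neurons. Normal corticosterone is then expected even if their clock matters.

She can intercross her existing carriers and identify the homozygous quarter by testing for both wild-type and knock-in Crh alleles. Concern about the insertion is best handled with Crh(Cre/Cre); Bmal1(+/+) controls. If those are abnormal, or Crh is disabled, she needs another strategy.

The dosage requirement rests on little evidence, and results vary between labs. She should first co-stain CRH and BMAL1 at both doses, looking for loss in CRH neurons with retention in their neighbors and the suprachiasmatic nucleus.

She can then repeat the dark collections, calculating each mouse's daily ratio of mean corticosterone at circadian times 10–18 to that at 22–6, and testing peak clustering with a Rayleigh test. Weaker, scattered peaks would keep CRH neurons in the proposal. Only normal rhythms after verified deletion would support setting them aside.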